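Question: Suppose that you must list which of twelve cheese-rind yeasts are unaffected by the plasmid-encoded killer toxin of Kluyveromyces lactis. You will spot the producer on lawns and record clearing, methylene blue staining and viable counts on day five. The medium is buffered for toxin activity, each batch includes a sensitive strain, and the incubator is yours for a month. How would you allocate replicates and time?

Model answer: Inactive toxin is the obvious worry, but the sensitive strain would reveal it in any batch.

More serious is that all three measurements lie downstream of one event. Such measurements can be wrong together, and replication only makes the wrong answer more precise. In fruit flies, two methods of disabling a gene can both yield sick adults although inherited null mutants are healthy, possibly because unrelated artifacts all look like sickness.

The common event here is inhibition or death. A yeast that reacts while growing normally would be listed as unaffected, however many plates were poured.

Around a Klus-producing Saccharomyces, a lawn can show no clearing, staining or viability loss, yet later form a raised white halo rich in elongated cells. That is only a possibility for rind yeasts, but the schedule should test it before paying for repeats.

I would first obtain a plasmid-cured producer, confirm that it no longer kills, and spot it beside its parent on every lawn. After day five, I would continue reading on alternate days until day fourteen, an untested but reasonable endpoint. I would compare the ratio of elongated to normal cells beside both spots and in distant lawn. The remaining fortnight would go to about ten independent replicates of promising pairs, measuring shape and survival separately. Only strains without any response, including late changes in shape, would be listed as "no response detected".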